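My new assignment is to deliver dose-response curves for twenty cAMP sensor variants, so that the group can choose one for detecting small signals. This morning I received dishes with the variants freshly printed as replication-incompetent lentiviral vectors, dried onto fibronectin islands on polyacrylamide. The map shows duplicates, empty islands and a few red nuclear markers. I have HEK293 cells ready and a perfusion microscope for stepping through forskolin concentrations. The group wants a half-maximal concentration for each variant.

Each curve will describe one variant only if its island expresses one variant. A mixed island could give a smooth curve with a misleading midpoint, so today's seeding matters more than my choice of fitting routine.

My habit would be to wash off loose vector first and unattached cells later. Here, either wash can increase cross-contamination. Left alone, the vector seems to stay mostly on the surface and transduce whatever lands there, whereas a rinse may drag it, or cells carrying it, next door. The polyacrylamide will stop growth between islands anyway.

1. I will keep the dishes on ice and seed today, since freezing would cost me much of the transduction.
2. I will ease the cells onto the unrinsed surface in complete medium, at roughly 40% confluence.
3. I will leave the dishes untouched at room temperature for 30 minutes.
4. I will take them to 37 °C and 5% CO₂ without sloshing, washing or replacing the medium.
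5. I will book the microscope for day two or three, because by day four the cells pile up and detach easily. Perfusion is fine once the array is established.
6. I will estimate contamination on the empty islands as fluorescent cells over total cells, and look for red nuclei outside their assigned positions.
7. I will check that cells within each island respond together. A few cells relocate regardless, so I will give less weight to pixels whose time course disagrees with their island's before averaging.
8. I will then fit response against forskolin concentration and compare the midpoints of duplicates.

The grounds for skipping washes are only qualitative, and the explanation is unproven. If my empty islands light up, I will examine my handling and any overgrowth first. I would add a rinse only after seeing it beat unrinsed dishes from the same batch.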